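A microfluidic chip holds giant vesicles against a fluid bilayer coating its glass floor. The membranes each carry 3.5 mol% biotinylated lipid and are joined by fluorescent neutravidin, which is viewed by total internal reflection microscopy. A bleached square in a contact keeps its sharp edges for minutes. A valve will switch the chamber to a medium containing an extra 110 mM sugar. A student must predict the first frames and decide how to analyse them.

Predict small, dark holes around the margin of each contact, and analyse them as places from which intact bonds may have been pushed.

Question 1. Why does the sharp bleached square not imply a uniformly bright contact after the switch?

It reveals only that bonds barely diffuse. Water expelled into the gap lifts blisters, and the stretched bonds experience a far stronger drive toward places where the membranes remain close. Their lipid anchors let them move, so blisters lose essentially all neutravidin. The layer seems to yield like a jammed colloid, although its yield stress is unknown.

Question 2. How should the student construct the expected image?

First, compare the osmotic pressure jump ΔΠ with the approximate threshold c√(k·kBT), where c is bond density, k is stiffness and kBT is thermal energy. For biotin-neutravidin, 110 mM should suffice.

Second, draw holes without bright borders and let the footprint grow by roughly their area. Scale the remaining brightness by the original area over the area still adhered.

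Third, estimate fractional inward penetration from √(D/(RKΔΠ)). Here D is solute diffusivity in the gap, R is contact radius and K is membrane water permeability.

Fourth, estimate size, spacing and edge distance from √(αz/K), with Darcy water mobility α and gap height z. Dense packing lowers both D and α, giving fine peripheral holes and a mostly undisturbed middle. Experiments support these scalings only qualitatively.

Question 3. How can displacement be distinguished from rupture?

Record linker and lipid separately as the valve switches. Confirm domes above the holes with confocal sections, because lifting out of the evanescent field also dims fluorescence. Sum background-subtracted linker signal across the adhered region. Conservation favours displacement, whereas loss exceeding photobleaching suggests rupture. Conservation is not widely established, so this check matters. Do it early, since bonds on supported bilayers may break minutes later.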